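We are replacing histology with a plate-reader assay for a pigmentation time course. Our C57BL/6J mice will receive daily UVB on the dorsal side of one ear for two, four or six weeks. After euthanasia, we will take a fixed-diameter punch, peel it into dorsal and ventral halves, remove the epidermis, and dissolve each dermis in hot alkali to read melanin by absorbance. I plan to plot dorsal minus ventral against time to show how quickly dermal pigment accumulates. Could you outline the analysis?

Add unirradiated animals at every harvest. Repeated UVB on one face can push dermal melanin on the other below normal, leaving the combined amount roughly unchanged. Your subtraction would count the ventral loss as additional dorsal gain. If the halves start equal and the loss matches the gain, the curve will be twice as high as it should be, and it will suggest accumulation in a dermis that has gained nothing overall. Changing instruments cannot fix this, because the change is in the tissue.

1. Randomize mice of matched age and sex to UVB or sham handling for each time point. Treat the opposite ear as a secondary control only, since systemic influences can reach it.
2. Punch the same position in every ear. Split it consistently, always leaving the cartilage with the same half, and save the epidermal sheets.
3. Extract sham and treated samples together, and read them against one melanin standard curve with suitable blanks.
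4. Express melanin per punch area. These values can be added across halves, whereas values per milligram would be diluted by tissue thickening.
5. Average replicates within each mouse. At each time, call the treated dorsal and ventral means D and V, and the sham means D0 and V0.
6. Plot D/D0, V/V0 and (D + V)/(D0 + V0). Obtain confidence intervals by resampling whole mice, keeping their halves together.
7. Repeat for the epidermal sheets, which may show an overall gain even when the dermis does not.

Describe net dermal accumulation only where the summed curve rises convincingly above one. Diverging halves with a flat sum indicate a changed distribution, although they establish neither exact conservation nor transport through cartilage.

The shaded-side decline has been described by just one laboratory, and its timing under your schedule is uncertain. Your V/V0 curve will show whether and when it occurs.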